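In E. coli ATCC 25922, Clair3 and most other variant callers miss real SNPs in a pair of long, similar repeats that differ densely from the reference, even with deep R10.4.1 simplex super-accuracy nanopore reads. The missed sites show mixed bases, while some neighbouring variants are called correctly. Trusting the calls there hides dozens of differences and makes the strain look too close to its reference. An absence of calls in a bacterial repeat therefore does not prove that it matches the reference.

The likely explanation is that repetition and dense variation together send reads to the wrong copy, diluting the true allele. The pipeline's handling of secondary alignments or haploid calls could also be responsible.

With deep super-accuracy reads, repeats in general cost Clair3 almost no accuracy, and its standard calls remain appropriate in variant-dense single-copy sequence. You need no extra check if you already mask repeats, or if confident calls elsewhere settle your question, as when they already put an isolate above an outbreak SNP threshold. How often other repeats fail is not established, so check whenever your conclusion depends on a repeat's sequence.

One way to locate repeats is to align the reference to itself with `nucmer --maxmatch --nosimplify`, run `show-coords -rTH -I 60`, and discard matches of a region to itself.

In your existing alignment, compare base counts across each copy with those in nearby single-copy sequence. Look for mixtures above that background, since total depth cannot tell you where reads came from. Then count again using only primary alignments that extend well into unique flanking sequence, which identifies the copy each read belongs to.

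If these anchored reads show another allele, stay mixed or are too few, call the reads again with Medaka, using the model that matches your basecaller. Medaka recovers the missed variants in the E. coli repeat pair and is the first thing to try elsewhere. An assembly spanning the copy and both flanks is another way to get its sequence. Report the copy as unresolved until it is settled.

Before declaring any repeat copy identical to the reference, confirm that ample flank-anchored reads cover its whole length and match the reference as uniformly as reads in single-copy sequence do.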